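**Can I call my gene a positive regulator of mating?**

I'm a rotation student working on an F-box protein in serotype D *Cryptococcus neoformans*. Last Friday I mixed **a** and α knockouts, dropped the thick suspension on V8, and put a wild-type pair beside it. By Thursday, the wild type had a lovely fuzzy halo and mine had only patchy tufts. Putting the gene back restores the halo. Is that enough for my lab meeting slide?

**Best answer**

Not yet, because you could get those same tufts by knocking out a repressor. Such a cross may be filamenting around hour 8, only to have the poorer halo by the time you look. Your rescue shows that the gene is responsible, but it can't tell you whether you have read the direction correctly.

Find out who starts first, and look away from the edge. Coat slides with a little V8 agar, add equally mixed partners at matched counts, and tip the slides to spread them. Try several dilutions, since you want separated cells and a wild type that still mates. Keep everything humid at 26°C in the same light. Look at 8–9 hours, when wild type should have barely begun, and again near 18 and 44 hours. Count filaments per microcolony in comparably sparse central fields at 100–200×.

If your knockout is earlier and scores higher, the gene represses. If it is later and lower, your interpretation gains support. Not every lab sees this flip, so test your answer with an overexpression strain.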